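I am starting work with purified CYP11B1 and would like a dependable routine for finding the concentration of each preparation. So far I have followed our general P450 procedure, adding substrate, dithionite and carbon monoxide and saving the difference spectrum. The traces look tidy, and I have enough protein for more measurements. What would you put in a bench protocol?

The most important change is to stop relying on substrate to support reduction. Dithionite converts only some CYP11B1 to the ferrous state, even at substrate saturation. The rest never binds CO and disappears from a difference trace, so tidy data can understate your concentration. I would measure each preparation in two ways.

1. Set up two room-temperature samples at approximately 1 µM in 50 mM potassium phosphate, pH 7.4, containing 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Use a 1 cm path.

2. Save an absolute spectrum against a matching protein-free blank at the start and after each addition. Expect ligand-free enzyme near 417.5 nm. An initial maximum around 392 nm suggests that something substrate-like is already bound.

3. Bring the first sample to 400 µM 11-deoxycorticosterone from concentrated DMSO stock, without reducing it. Its maximum should move to about 392 nm and stay unchanged with more steroid. If a low-spin shoulder persists, look for imidazole or another competing ligand.

4. Apply ε393 = 96 mM⁻¹ cm⁻¹, so that stock µM = A393 × dilution factor / 0.096.

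5. To the second sample, add **5 mM Cymal-5 and no substrate**. This also produces high-spin enzyme, but lets reduction and CO binding go to completion. Add a few grains of fresh dithionite, record the spectrum, and bubble CO gently in a fume hood.

6. Follow the 448 nm peak to its maximum. Examine the absolute trace for a leftover 392 nm band, which marks unreduced protein, and a 420 nm bump, which suggests P420.

7. If it is clean, subtract the scan taken before CO. Then stock µM = (ΔA450 − ΔA490) × dilution factor / 0.091.

8. Set the results side by side. When reduction stalls or P420 accumulates, adopt the step 4 figure. It needs pure protein and a clean shift, because the coefficient is a general one and inactive heme can contribute.

Evidence for Cymal-5 beyond wild-type enzyme is thin, so check step 6 carefully for any mutant. Do not carry this detergent into activity assays, where it may bind as a substrate would.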